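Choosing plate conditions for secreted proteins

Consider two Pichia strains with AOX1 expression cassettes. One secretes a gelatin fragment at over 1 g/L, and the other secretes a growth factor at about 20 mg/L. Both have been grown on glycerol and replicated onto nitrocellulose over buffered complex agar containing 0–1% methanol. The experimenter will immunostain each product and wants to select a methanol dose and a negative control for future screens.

Each stained patch records protein captured over hours and then amplified by an enzyme reaction with a limited visible range. Leaving glycerol probably derepresses AOX1 enough for a strong secretor to fill that range unaided. The gelatin strain may therefore look as dark without methanol as with 1%, so omitting methanol is not a dependable negative control.

Use an empty-vector strain for that purpose, and include it on every plate. Incubate methanol-free plates apart from the others, wash off the cells before staining, and give all membranes for one antigen the same development time.

Choose the growth factor's dose from its own response, sampling closely between 0.01 and 0.3%. Expect a weak secretor to darken over roughly 0.05–0.2%, making 0.2–0.3% a sensible starting dose.

Evidence for full staining without methanol is slight, and a contribution from vapor has not been excluded. Check apparently equal patches by Western blotting serial dilutions of supernatants from density-matched cultures. Do not carry the expectation over to liquid yields, minimal media or plates with a repressing carbon source.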